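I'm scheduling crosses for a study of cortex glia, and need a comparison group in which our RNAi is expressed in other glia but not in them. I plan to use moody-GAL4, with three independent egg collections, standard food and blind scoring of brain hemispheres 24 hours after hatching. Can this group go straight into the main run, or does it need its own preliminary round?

You are relying on a marker's boundaries, and those can shift when it is taken outside the setting where they were drawn. A surface profile that identifies conventional helper T cells in blood, for example, can pick out regulatory-like cells in breast tumours. Your driver has its own version of this: although called subperineurial, it also labels almost half of the neuropil glia in the young larval brain, so its phenotypes can't be pinned on one subtype.

The boundary you need, though, is the one with cortex glia, and you are working just where it has been mapped. In the brains of fed larvae 24 hours after hatching, moody-GAL4 leaves cortex glia unlabelled. Put the group straight into the main run, alongside the other genotypes in all three collections.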